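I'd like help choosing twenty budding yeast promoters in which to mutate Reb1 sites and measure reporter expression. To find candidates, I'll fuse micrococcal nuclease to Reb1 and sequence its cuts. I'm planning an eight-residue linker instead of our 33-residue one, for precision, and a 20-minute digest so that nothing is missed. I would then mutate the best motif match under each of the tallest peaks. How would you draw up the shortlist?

Your mutations are only informative if they hit real sites, so change the digest first. By 20 minutes you will have additional poor-motif peaks, roughly half of them within 250 bp of a strong site. They may be fleeting binding or just cuts in neighboring open chromatin, and a free nuclease control won't exclude the latter. A search will find some best match even in random DNA.

1. Retain the 33-residue linker. Reb1 cuts essentially the same way with eight, so rebuilding adds no precision.
2. Treat permeabilized cells with 2 mM calcium at 30°C for about 30 seconds, with free nuclear nuclease in parallel.
3. Multiply each track by genome size divided by its mapped fragments, and subtract the control.
4. Keep reproducible peaks with strong motif matches (p < 0.001).
5. Design mutations within the motif itself, since a C-terminal Reb1 fusion cuts mainly upstream of it.

Leave late-only candidates aside until another assay supports them, and choose all twenty promoters from the early list.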